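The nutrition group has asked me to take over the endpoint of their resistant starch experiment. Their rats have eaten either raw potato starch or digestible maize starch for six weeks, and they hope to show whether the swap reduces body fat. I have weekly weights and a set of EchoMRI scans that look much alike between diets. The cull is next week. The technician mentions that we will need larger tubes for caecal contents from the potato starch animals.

I must arrange blinded fat dissection and make that the primary outcome. I'll weigh each rat and take out and weigh its full caecum. A colleague who sees neither diet nor caecum will then weigh the interscapular brown, inguinal white and visceral white depots, using agreed boundaries.

Those larger tubes are my reason. In germ-free mice, bulky caecal contents can be read as fat to an unpredictable degree, so our matching scans might conceal leaner rats. Deducting the caecum from body weight wouldn't touch that error. Nor would I trust a second scan with the caecum out, since that can push up fat readings in normal animals.

For each depot, I'll fit grams = intercept + diet effect + slope × caecum-free body mass, and call the result an index of adiposity.

I'm extrapolating from thin mouse evidence to another species and cause of enlargement. To check, I'll graph scanned fat against total depot weight and see whether the potato starch rats sit higher or spread more widely.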